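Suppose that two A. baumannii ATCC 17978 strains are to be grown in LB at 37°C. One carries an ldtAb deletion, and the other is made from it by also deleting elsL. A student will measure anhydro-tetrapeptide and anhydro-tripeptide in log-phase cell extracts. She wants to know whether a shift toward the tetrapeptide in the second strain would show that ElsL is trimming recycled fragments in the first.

Start from where the fragments originate. Wall turnover releases anhydromuropeptides, AmpG imports them, and a cytoplasmic carboxypeptidase shortens tetrapeptide stems to tripeptides. The measured tripeptide therefore has two possible sources: stems that arrive already short, and stems trimmed after arrival.

A shift toward tetrapeptide can thus reflect either supply or trimming. That becomes a problem when two strains might differ in the transpeptidase LdtAb, whose loss mimics failed trimming, most likely by removing tripeptide stems from the wall. One would then need UDP-MurNAc-tetrapeptide, and possibly a wall profile, to decide.

In this comparison, both strains carry the same ldtAb deletion. Its absence is common to the two samples and cannot explain a difference between them. The only variable is the cytoplasmic enzyme, and the tripeptide that remains without LdtAb becomes undetectable when ElsL is also gone.

The student should normalize replicate peak areas to cell amount and compare the double mutant directly with its ldtAb parent. She can read a further shift toward tetrapeptide in the usual way, as the loss of trimming by ElsL.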